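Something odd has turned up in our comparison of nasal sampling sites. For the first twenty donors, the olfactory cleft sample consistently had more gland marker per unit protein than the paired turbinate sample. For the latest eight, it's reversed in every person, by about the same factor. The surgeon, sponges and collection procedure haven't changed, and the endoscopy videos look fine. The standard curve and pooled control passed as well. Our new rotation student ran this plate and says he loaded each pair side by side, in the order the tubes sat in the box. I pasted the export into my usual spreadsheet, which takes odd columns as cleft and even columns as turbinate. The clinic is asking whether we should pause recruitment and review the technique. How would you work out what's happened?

The pairs were most likely loaded turbinate first, so your spreadsheet swapped the labels. A reversal of the same size in all eight, on one plate, fits that much better than a sampling change.

Photograph the box before anyone moves it, then have the student walk you through the loading and match tube labels to wells in the raw export. Check that the paste didn't shift a column and that the protein values match the right tubes.

Confirm by rerunning two or three pairs with an earlier pair, using a written plate map. If they're still reversed, check labeling at collection. Otherwise, document the correction and match results by sample ID from now on.

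Tell the clinic to keep recruiting while you confirm a probable plate layout mix-up.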